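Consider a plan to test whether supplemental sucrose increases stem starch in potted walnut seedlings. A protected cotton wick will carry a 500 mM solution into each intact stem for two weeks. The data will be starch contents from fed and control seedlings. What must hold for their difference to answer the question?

First run a few wicks for two weeks beside 200 mM sucrose controls, and inspect their full length for crystals.

The reason follows from a mass balance. Solution starting at concentration c and losing a fraction f of its volume to evaporation reaches c/(1 − f), until crystals form. In roses, this happens on protected wicks when c is 300 mM or more. Walnut needs its own check.

The starch difference depends on both sugar arriving and the seedling's response. Crystals might reduce arrival, although that loss is unproven, so a zero difference could reflect either term.

If crystals appear, bypass the cotton. Cut a leaf back to its two innermost leaflets and immediately immerse the tip of its central stalk in a supported 1.5 mL reservoir. Keep it submerged and recut 0.5 cm after a week. Otherwise, retain the wicks. Feed mannitol controls by the chosen route.

Finally, measure arrival independently. With about 3% of the sucrose as ¹³C-sucrose, calculate stem enrichment minus that of seedlings given water identically, on days four and eight. Require a clear excess before interpreting unchanged starch.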